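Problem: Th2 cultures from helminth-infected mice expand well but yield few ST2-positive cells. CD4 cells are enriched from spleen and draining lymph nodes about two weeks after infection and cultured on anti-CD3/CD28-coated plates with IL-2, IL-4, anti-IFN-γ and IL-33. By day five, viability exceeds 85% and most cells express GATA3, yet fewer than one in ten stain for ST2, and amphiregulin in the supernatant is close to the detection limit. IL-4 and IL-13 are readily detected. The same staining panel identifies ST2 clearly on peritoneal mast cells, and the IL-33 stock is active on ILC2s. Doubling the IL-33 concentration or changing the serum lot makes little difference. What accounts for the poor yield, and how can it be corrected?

The likeliest cause is the anti-CD3/CD28. It supports GATA3, IL-4 and IL-13, but lowers both the frequency and number of ST2-positive cells, even with IL-33 present. These Th2 cells were already primed by the infection and now need IL-33 with a STAT5 signal such as IL-2. Extra IL-33 achieves little while its receptor is scarce, which would also explain the low amphiregulin.

Leave out anti-CD3/CD28 from the start. Seed fresh CD4 cells in uncoated wells at 0.5 million per ml in complete RPMI with 100 U/ml IL-2 and 25 ng/ml IL-33 for five days. IL-4 and anti-IFN-γ are unnecessary. Few cells express ST2 initially, but roughly half the Th2 cells should by day five. Splitting one preparation between this, your current conditions and IL-2 alone tests it directly. Compare absolute numbers of GATA3+ST2+Foxp3-negative cells. Moving existing cultures to uncoated wells with IL-2 and IL-33 for three to five days is worth trying, though recovery is uncertain.

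The next possibility is too few primed Th2 cells. Spleen and nodes supply many naive and follicular helper cells, and naive cells barely respond to IL-33. If dropping the antibodies helps only modestly, omit the spleen and sort CD44-high, CD62L-low cells into IL-2 and IL-33.

IL-33 can also reduce staining by internalising ST2, which the mast cell control does not exclude. Withdraw it from one well overnight, and adopt that step if staining improves.

Measure amphiregulin from equal cell numbers 24 to 48 hours after replating with IL-33 and IL-2, with and without anti-CD3. Check Areg mRNA too, since the cells can consume the protein. If yields remain poor, sort ST2-positive cells from infected tissue, excluding Tregs, and expand those.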